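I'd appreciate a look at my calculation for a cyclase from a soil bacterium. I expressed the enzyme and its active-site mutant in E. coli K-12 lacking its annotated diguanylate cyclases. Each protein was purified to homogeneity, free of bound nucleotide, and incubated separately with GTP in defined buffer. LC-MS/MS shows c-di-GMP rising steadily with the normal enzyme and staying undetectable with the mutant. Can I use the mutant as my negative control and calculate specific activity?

Yes, that control suits your experiment. It becomes misleading when used to estimate the baseline inside living cells. There, c-di-GMP can persist near wild-type levels after the annotated cyclases are gone, sometimes supplied by pseudogenes with a catalytic domain intact beyond the stop. A dead enzyme can push that pool out of detection. Support for this differs among laboratories, so check against an empty vector if you later measure cells.

Your reactions contain pure, nucleotide-free protein in defined buffer. They have no host cyclase or existing pool for the mutant to act on, so calculate as you intended.

Convert peak areas to amounts with your standard curve. Fit product against time over the early linear interval, since accumulating c-di-GMP inhibits many cyclases. Divide the slope, in nmol per minute, by the milligrams of enzyme in the reaction. Give the mean and spread across replicates, together with the temperature and GTP concentration. For the mutant, report an upper bound: the smallest detectable amount divided by incubation time and protein mass.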